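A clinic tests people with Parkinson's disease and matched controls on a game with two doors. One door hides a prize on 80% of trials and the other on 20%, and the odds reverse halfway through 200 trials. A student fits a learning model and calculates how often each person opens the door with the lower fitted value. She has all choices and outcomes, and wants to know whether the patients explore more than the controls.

**Question 1. Would a higher patient score show more exploration, provided she counted only trials after the fitted values crossed?**

No. Once the values cross, the lower-valued door is usually the one the person had been opening all along. Values adjust quickly, but habit can persist for dozens of trials, so stronger habit raises the score with exploration unchanged. Her restriction keeps exactly the trials on which the two explanations predict the same choice. Separate learning rates for good and bad surprises would not remove that overlap.

**Question 2. What should she count instead?**

She should identify each person's favourite from the first half and extract the values, Q, before every choice. She then needs three proportions:

- The first is lower-valued choices before reversal, once learning has plateaued. This is the cleanest, because habit and value agree.
- The second is old-door choices among post-reversal trials with Q(old) < Q(new). This mixes habit and exploration.
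- The third is new-door choices among post-reversal trials with Q(new) < Q(old). This opposes habit, but rests on few trials and may reflect fast relearning.

She should report the denominators. Generally more random patients should score higher in both halves. An excess only in the second proportion, especially in runs despite losses, suggests habit or slow relearning.

**Question 3. How can she test her interpretation?**

She gives each door a trace, initially zero, updated by H ← H + η(c − H), with c equal to 1 if opened and 0 otherwise. She fits all trials with P(old) = logistic(βΔQ + κΔH), subtracting new from old. She estimates η, because remembering only the last choice misses slow habits. Lower β means more randomness, and higher κ means stronger habit. She then cross-validates hierarchical models letting the groups differ in β, κ or learning rates.

These steps are not an established correction, so she reruns them all on groups simulated on her schedule, differing first only in habit and then only in randomness. If she cannot tell which is which, she reports a "lower-value choice rate" and offers both readings.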